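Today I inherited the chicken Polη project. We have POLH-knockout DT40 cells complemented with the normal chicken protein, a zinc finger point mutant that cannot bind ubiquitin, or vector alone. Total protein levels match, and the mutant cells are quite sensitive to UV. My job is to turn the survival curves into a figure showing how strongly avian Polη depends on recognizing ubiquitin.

The usual move would be to take the doses giving 37% survival and report (wild type − mutant)/(wild type − vector). But human Polη finger mutants can accumulate poorly on chromatin and rescue far worse than a nuclear-targeted truncation without the finger. My number could include similar extra harm. I cannot assume that carries over to chicken, so I will test it.

Above all, I need a truncation lacking the finger, with a nuclear localization signal added. I will choose its boundary by alignment and verify folding and polymerase activity. Its comparator will be full-length protein mutated in whichever PCNA-binding motif the cut removes. Disabling all PCNA-binding motifs in both backgrounds will test whether they conceal a contribution from the finger.

I will also fractionate every line, irradiated and unirradiated, using mild detergent followed by micrococcal nuclease, and blot all fractions.

If the point mutant is scarce on chromatin and rescues less than the truncation, my figure will use truncation versus comparator, noting that other interaction sites were removed. Agreement between the designs, with normal chromatin levels, would support the original reading.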